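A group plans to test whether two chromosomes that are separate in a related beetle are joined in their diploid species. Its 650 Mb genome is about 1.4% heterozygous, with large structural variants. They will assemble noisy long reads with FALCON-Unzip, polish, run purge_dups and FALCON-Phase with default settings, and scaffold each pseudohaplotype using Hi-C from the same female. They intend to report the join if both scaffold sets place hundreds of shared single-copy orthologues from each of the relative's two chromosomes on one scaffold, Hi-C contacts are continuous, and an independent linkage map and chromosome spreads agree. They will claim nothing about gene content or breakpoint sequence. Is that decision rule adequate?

At 1.4% heterozygosity, with large structural variants, some allelic regions will probably assemble as separate primary contigs. Default purging could leave some of those duplicates or remove real sequence, and FALCON-Phase could switch haplotypes in places. I would take those errors seriously in a study of gene loss or of the junction itself, but this group claims neither. What matters is whether any of them could fabricate a join between whole chromosomes.

Faulty purging would remove or duplicate local sets of orthologues. It would not readily put hundreds from each of two chromosomes onto one scaffold, and losing a few would barely weaken that signal. Phase switches exchange sequence between homologues, so they generally leave chromosome membership unchanged.

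A chimeric contig or a scaffolding error across repeats is the more relevant risk, because either could produce exactly the orthologue pattern they seek. The two pseudohaplotypes share reads, an assembly history and Hi-C data, so their agreement is not independent confirmation. Continuous contacts help, since a false join usually shows a sharp drop across the junction, although those same contacts built the scaffolds. If the rule ended there, I would hesitate.

It also requires an independent linkage map and chromosome spreads, however, and neither inherits the assembler's mistakes. Two separate chromosomes should assort independently, whereas a real join should give one linkage group with linked markers on either side. The spreads must then show a compatible karyotype. An assembly artefact would need both to mislead in the same direction. Their agreement also makes it unlikely that the join is a peculiarity of the one sequenced female.

The comparison cannot by itself distinguish fusion in this species from fission in the relative, but reporting that the chromosomes are joined here does not depend on that direction. Because every condition must hold, a poor assembly is much more likely to withhold a true result than to deliver a false one.

The rule is adequate for the stated claim, and I would proceed with it unchanged.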